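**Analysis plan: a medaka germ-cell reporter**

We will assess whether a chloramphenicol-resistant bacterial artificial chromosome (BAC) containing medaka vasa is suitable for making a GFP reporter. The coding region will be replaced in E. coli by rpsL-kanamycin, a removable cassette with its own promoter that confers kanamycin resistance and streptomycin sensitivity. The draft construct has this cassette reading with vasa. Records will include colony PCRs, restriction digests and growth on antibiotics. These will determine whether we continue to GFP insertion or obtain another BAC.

Rejecting the BAC after failure of the draft construct would confuse one unsuccessful design with an unusable locus. At human transthyretin in BAC RP11-571I2, an rpsL-kanamycin design reading with the gene fails, yet the opposite design yields stable intermediates. We cannot assume the same of vasa, but a similar effect would make us discard a serviceable BAC.

We will therefore prepare both orientations with identical homology arms and fresh reagents, and electroporate them separately into a shared batch of induced cells. Equal numbers of colonies selected on kanamycin and chloramphenicol will be screened.

A pass will require correct PCR products at both junctions, followed by the expected pulsed-field digest and streptomycin sensitivity after retransformation into streptomycin-resistant DH10 and regrowth.

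If both orientations fail, we will test a known working target and inspect induction, primers and BAC integrity. If only one fails, we will repeat it with new primers before reporting an orientation effect. As soon as either passes, we will retain the BAC and exchange that clone's cassette for GFP aligned with vasa.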